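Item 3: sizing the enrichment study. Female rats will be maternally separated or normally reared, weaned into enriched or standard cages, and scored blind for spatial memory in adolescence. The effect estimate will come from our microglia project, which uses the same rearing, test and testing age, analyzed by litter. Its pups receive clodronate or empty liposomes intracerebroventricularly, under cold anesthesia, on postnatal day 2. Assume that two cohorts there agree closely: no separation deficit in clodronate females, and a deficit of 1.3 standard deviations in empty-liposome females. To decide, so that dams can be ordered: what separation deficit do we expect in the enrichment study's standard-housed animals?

A deficit of 1.3 standard deviations implies about ten litters per rearing group for a simple comparison at 80% power. Half that deficit needs nearly forty, and testing whether enrichment removes it generally takes more. The order is therefore very sensitive to whether this number transfers. Two agreeing cohorts make a fluke less likely, analysis by litter rules out inflated replication, and sex, rearing, test and age all match.

But every pup behind the estimate was chilled and injected in the brain, and no enrichment pup will be. Is that a small difference? A day 2 brain weighs roughly a third of a gram and holds perhaps several hundred thousand microglia. A few microliters of a typical liposome suspension delivers tens of micrograms of lipid, on the order of a hundred picograms per microglial cell, comparable to the cell's own dry mass. Uptake will be uneven, but liposomes are used precisely because phagocytes concentrate them. Add a needle wound and hypothermia, and the controls have received a substantial challenge around the time separation begins.

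That leaves me two readings. Separation alone may impair memory through microglia, with clodronate preventing it. Or separation may impair females only when their microglia have also been provoked, with clodronate removing the provoked cells. Both predict exactly the stated results, yet the first predicts about 1.3 in untouched females and the second predicts little or nothing. Injecting the normally reared controls cancels the procedure's own effect but not its interaction with separation, and a second cohort simply repeats the ambiguity.

So these data don't establish the expected deficit, and zero is a real possibility. Before the full order, I would run uninjected, standard-housed females, separated versus normally reared, at about twelve litters each. If a clear deficit appears, I would size the study on a conservative value from that comparison. If it doesn't, I would hold the enrichment study, since there would be no demonstrated deficit for it to rescue.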